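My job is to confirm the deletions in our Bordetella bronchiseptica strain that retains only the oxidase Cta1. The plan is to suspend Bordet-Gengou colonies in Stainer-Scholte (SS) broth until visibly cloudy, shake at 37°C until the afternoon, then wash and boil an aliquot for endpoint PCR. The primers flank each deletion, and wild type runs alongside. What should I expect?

I notice an abrupt change of surroundings, and cells often go on behaving as their last home taught them to. Melanoma cells that have been overcrowded make poor tumours in mice, probably because a more mature, sluggish state travels with them.

This very mutant has such a problem, of unknown cause. It won't multiply in SS broth straight off Bordet-Gengou, though it will after an SS agar passage. So my tube may well get no cloudier.

Could that mislead me? Only if my answer depended on growth. A cloudy suspension already holds ample template, and a deletion is the same length whether or not the cell divides.

I'll follow the plan as written, with no added passage. If the strain is right, each deleted locus should give the short product predicted from the deletion map.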